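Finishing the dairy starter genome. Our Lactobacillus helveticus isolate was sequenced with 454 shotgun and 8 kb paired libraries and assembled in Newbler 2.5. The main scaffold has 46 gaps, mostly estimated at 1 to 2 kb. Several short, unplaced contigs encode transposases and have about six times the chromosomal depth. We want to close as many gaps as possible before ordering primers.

1. Search each gap-facing 1,000 bases against all contigs with BLASTN. Newbler contigs can overlap, so concatenation would duplicate sequence.
2. Accept correctly oriented hits extending into the gap, starting at identity above 95% over the aligned segment and E below 1e-10.
3. Allow an unaligned repeat tip after inspecting it. A collapsed repeat often ends in one locus's flank, so demanding end-to-end agreement rejects true bridges elsewhere.
4. Trim that tip, keep the unique flank, and merge, counting each overlap once. Untrimmed tips import sequence from another locus.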